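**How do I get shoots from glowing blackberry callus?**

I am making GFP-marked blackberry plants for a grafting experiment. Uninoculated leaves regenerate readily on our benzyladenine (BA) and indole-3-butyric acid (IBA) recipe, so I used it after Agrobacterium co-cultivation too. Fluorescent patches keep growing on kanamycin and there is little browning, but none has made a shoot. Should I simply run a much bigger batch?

A bigger batch helps only if the medium lets transformed cells make shoots. Your uninoculated leaves cannot tell you that, because hormone needs may change with infection and selection.

Put the extra material into comparing media on inoculated, selected leaves. Above all, include a second auxin, such as indole-3-acetic acid (IAA). One auxin can work where a similar one fails across a whole dose range.

Retain your basal medium and infection conditions. Test each auxin from 0.1 to 0.5 mg/L in increments of 0.1, since the useful window may be narrow. Cross these with 1.5, 2.0, 2.5 and 3.0 mg/L BA, in stages if necessary. Maintain each pairing from preculture through shoot formation, renewing plates every two weeks, and verify that selection suppresses uninoculated leaves.

Allow about 150 explants per pairing, over several infections and at least four plates, to have a good chance of detecting a 2% response. Score independent fluorescent shoots per explant inoculated.

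These ranges are borrowed from sparse evidence in grapevine, so repeat your best blackberry treatment before adopting it.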